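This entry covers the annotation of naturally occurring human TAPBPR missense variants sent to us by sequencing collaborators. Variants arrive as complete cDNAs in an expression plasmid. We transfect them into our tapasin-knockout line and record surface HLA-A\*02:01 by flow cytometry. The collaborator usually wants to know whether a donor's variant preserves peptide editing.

These signals arise from largely intracellular TAPBPR, which probably chaperones nascent HLA. Even TN6, defective in binding folded HLA, rescues, so normal staining can conceal defective editing.

1. Transfer each luminal domain onto the HLA-G transmembrane domain, because the surface-reaching form reports engagement of folded HLA.
2. Include wild type and TN6 with both anchors, because evidence comes from one overexpression system.
3. Calculate (variant − vector)/(wild type − vector) per anchor to make scores comparable.
4. Infer editing provisionally, and only if chimeric TN6 approaches zero, since continued rescue invalidates the proxy.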